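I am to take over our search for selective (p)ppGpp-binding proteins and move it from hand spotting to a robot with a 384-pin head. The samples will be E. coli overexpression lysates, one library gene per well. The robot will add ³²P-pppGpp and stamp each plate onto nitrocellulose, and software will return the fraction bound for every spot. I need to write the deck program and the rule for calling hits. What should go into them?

The main thing to program is two stampings of the entire library, one with unlabeled GTP. It is tempting to stamp once and cherry-pick hits for competition. However, a real target can fall just below the plain cutoff yet rank among the best with GTP, and I would never pick it. The robot still scores crude lysates against their neighbors, so I should allow for that here.

First I'll make duplicate daughter plates, allowing for dead volume. Both get about 0.2 nM probe, and one also gets 100 µM GTP, a workable concentration that isn't an established optimum.

Next, the script will subtract the plate's mean fraction bound from each well and divide by the plate's standard deviation, keeping conditions separate. It will flag Z above 2.5 in either stamping. Requiring both would lose each pass's unique hits.

I'll mark hits that remain or emerge with GTP as possibly selective. Many others will probably disappear, and those may bind GTP too. Confirmation will come from binding curves with purified protein. Withstanding 100 µM GTP won't prove selectivity against the millimolar amounts in a cell.

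The gain is known only for Bacillus anthracis PurR in E. coli lysates. GTP most likely quiets the background from proteins that bind both nucleotides, though variation between runs could also be responsible.

Since I'm changing the setup, I'll check the benefit during commissioning. I'll dilute a known selective binder in empty-vector lysate so its signals straddle the cutoff, and stamp the series beside a typical plate, with and without GTP, in three paired runs. Only library wells will set the mean and deviation, and a GTPase will confirm that competition works. If borderline dilutions rise by more than the scatter between runs, both passes stay. If not, I can screen plain, but must retest near-cutoff wells both ways because other plates may differ.

I'll write the program with two passes as its default.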